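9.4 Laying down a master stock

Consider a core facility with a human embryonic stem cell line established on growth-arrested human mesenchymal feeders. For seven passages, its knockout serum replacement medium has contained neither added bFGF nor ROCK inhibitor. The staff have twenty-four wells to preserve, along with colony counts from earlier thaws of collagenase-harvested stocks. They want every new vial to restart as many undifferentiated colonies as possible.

The best unit to freeze depends on the culture system. Here, single cells released with Accutase tend to outyield traditional clumps. Colony output equals the number of units frozen multiplied by the chance that each establishes, so protecting cells in a few aggregates need not maximize it.

Treat PBS-rinsed wells with 1 ml of Accutase at 37°C until dispersal is easy. Dissociate gently, add about 4 ml of medium, strain and count. Collect the cells at 200 × g for five minutes and cryopreserve each well separately with DMSO. Revive them on fresh mesenchymal feeders, withholding bFGF throughout. On this support, the factor impairs recovery, and even without freezing, 4 ng/ml can cost half or more of the colonies formed by single cells.

Because the freezing advantage is only lightly documented, first compare both harvests in triplicate recovery wells. Divide the mean number of undifferentiated, alkaline phosphatase-positive colonies at day 12 by the proportion of a source well plated. Confirm karyotype and pluripotency afterward. The advantage should not be presumed for mouse feeders or feeder-free culture.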